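Dear colleague,

The drug Ro 25-6981 cuts the flow of ions through certain NMDA receptors in the brain. Yet stimulating those receptors still shrinks the tiny spines on neurons, because that signal needs the receptor's inner tail and no current. The drug makes a necessary subunit look dispensable.

Similarly, starvation and mTOR inhibitors both switch off the kinase complex mTORC1 in HeLa cells. Starvation draws another complex, AP-5, onto lysosomes, whereas the drugs drive it away, possibly because the inhibited kinase stays on anchors that both need. In each case a silenced protein is still there to do something else. That brings me to your project.

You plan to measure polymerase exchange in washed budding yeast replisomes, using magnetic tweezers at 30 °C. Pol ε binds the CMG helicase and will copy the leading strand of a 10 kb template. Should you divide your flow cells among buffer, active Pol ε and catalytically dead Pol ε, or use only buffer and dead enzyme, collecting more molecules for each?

Your second design assumes that an inactivated protein can only get in the way. But disabling one function usually spares other contacts. Your mutant's active site corresponds to the blocked channel or kinase, and its grip on CMG to the tail or anchor that still works. If that grip steadies the fork, it could offset any shortening, and you would overlook real exchange.

The parallels can't supply that direction. It comes from SV40 replisomes, where dead Pol δ can lengthen runs, possibly by stabilizing the helicase while the resident stays put. In yeast this is only a suspicion, so take the first design.

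Match the two enzymes' concentrations, and make the mutant exonuclease-deficient too. Shorter uninterrupted runs with dead than active enzyme would suggest exchange, and equal gains over buffer would suggest stabilization. Don't infer exchange from a short lifetime on bare DNA. Finally, follow bulk synthesis with saturating mutant. Normal growth that ends near the unchallenged single-molecule total length would suggest that the mutant enters only after the resident leaves.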